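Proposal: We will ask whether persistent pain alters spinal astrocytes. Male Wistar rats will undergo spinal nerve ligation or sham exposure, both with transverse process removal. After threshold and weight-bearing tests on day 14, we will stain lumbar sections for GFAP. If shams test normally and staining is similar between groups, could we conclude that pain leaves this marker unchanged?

Review: The only definition of normal here comes from animals given a substantial intervention. When a reference responds too, real effects look smaller. Calcium imagers meet this when sensitised neurons react to plain buffer, raising the cutoff by which drug responses are counted.

Your shams set that cutoff, so similar staining could mean that both groups changed, and you might discard a useful marker. Such masking of glial changes is unproven. However, two-week shams can pass both of your tests while still overreacting to painful forces on the operated side. Reports are mixed, so find out whether yours do.

Include age-matched naive rats and collect their cords too. Preoperatively and on day 14, score responses from 0 for nothing to 4 for licking or biting, continuing past withdrawal to about 100 g. Take the area under the curve beyond each paw's preoperative threshold, and compare its change between sham and naive rats. Describe shams as recovered only if the confidence interval excludes a meaningful excess.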